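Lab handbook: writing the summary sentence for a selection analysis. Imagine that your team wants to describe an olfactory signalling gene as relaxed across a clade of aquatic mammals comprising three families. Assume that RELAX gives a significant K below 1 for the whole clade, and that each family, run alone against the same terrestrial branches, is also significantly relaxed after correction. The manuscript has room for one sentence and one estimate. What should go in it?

Use the estimate for the whole clade. These steps document why it is a fair summary.

1. Note what the estimate represents. RELAX fits one selection intensity, K, to everything labelled as test, with values under 1 indicating relaxation and values over 1 indicating intensification. This becomes misleading when member lineages have moved in opposite directions, as one family's intensification can then cover another's relaxation.

2. Look at the direction in each family. This is the step that decides the wording. Here all three are relaxed, just as the clade is, so the combined result misdescribes none of them. Their K values need not be identical for that direction to hold throughout.

3. Record the reference branches in the methods. Each family was compared with the same terrestrial set, which contains none of the other aquatic families. Their agreement therefore refers to a common baseline, and no reruns are needed.

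4. Put the family estimates and corrected p-values in a supplementary table, and name the correction. Readers can then see the support for the general statement without three extra results crowding the main text.

5. Describe gene status from the map of inactivating mutations. An intact, expressed gene can be significantly relaxed, so reserve the word "lost" for species in which the sequence supports it.

6. Give the pooled K with its p-value and the name of the reference group. K expresses a change relative to that group, and the number cannot be interpreted without it.

Write that selection on the gene is relaxed across the aquatic clade relative to its terrestrial relatives, quote the pooled estimate, and send the paragraph to your coauthors.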